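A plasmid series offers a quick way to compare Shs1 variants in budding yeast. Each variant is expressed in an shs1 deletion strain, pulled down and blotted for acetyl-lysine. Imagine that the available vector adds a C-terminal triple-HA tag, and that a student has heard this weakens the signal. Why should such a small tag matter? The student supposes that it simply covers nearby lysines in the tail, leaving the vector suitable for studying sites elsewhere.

Triple-HA greatly weakens the Shs1 acetyl-lysine signal, as does C-terminal GFP, and expression from a plasmid offers no escape. Removing triple-HA from plasmid-borne Shs1 brings the signal back to that of the untagged genomic protein.

Covered tail lysines cannot be the full explanation, since replacing those lysines costs less signal than adding the tag does. More probably, the tag interferes with a tail that is needed for acetylation on other parts of Shs1. Consistent with this, Shs1 without its tail joins the complex normally but gives no signal. It remains possible that tags change which molecules are recovered: the HA version might enter complexes poorly, and a GFP version used as bait might collect free Shs1 with little acetylation. Leaving Shs1 untagged helps in either case, so prepare the series as follows.

1. Remove the tag from the wild-type plasmid, restore the natural stop codon, and make every variant from this construct.
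2. Introduce the plasmids into an shs1 deletion strain expressing Cdc11-GFP. Include the wild-type plasmid and an empty vector.
3. Grow the cultures under the same selection, lyse them cold, and capture Cdc11-GFP on anti-GFP beads. The assay will describe the Shs1 that comes with this partner.
4. Wash three times with 1 mL of ice-cold buffer containing 300 mM sodium acetate and 0.5% NP-40.
5. Elute in sample buffer and load duplicate 7.5% gels. Blot one for acetyl-lysine and silver-stain the other.
6. Locate Shs1 as the band missing from the empty-vector lane. Untagged Shs1 can be measured on the stain, whereas the triple-HA form overlaps Cdc3.
7. Divide each variant's blot signal by its stained amount, and rank the variants against the untagged wild-type plasmid.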